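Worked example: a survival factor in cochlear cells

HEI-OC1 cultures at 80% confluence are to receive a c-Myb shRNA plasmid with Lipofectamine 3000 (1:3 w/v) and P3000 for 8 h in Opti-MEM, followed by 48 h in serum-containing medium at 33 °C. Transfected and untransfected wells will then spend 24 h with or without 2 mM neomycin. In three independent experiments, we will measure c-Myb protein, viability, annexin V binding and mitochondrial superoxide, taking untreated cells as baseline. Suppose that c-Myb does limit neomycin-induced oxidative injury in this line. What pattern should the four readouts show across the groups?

If c-Myb restrains oxidative injury, removing it should let the same neomycin dose produce more mitochondrial superoxide, more phosphatidylserine exposure for annexin V to bind, and fewer viable cells.

Could the procedure lower the c-Myb band regardless of the hairpin sequence? Expression can follow growth state, so lipid stress might nudge it. However, the cells get 48 hours to recover in serum, and mimicking a knockdown of roughly half or more would take a large, lasting disturbance. That is unlikely if the transfected wells without neomycin look healthy.

Residual transfection stress could also make cells somewhat more sensitive to neomycin even if c-Myb did nothing. Under your premise, that would add to the expected difference without changing its direction, although you would need a non-targeting hairpin in the same backbone to say how much is due to c-Myb.

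The backbone itself deserves a glance. A GFP marker would overlap with annexin V-FITC and call for a far-red conjugate, while a neo resistance gene could inactivate some intracellular neomycin and narrow the difference. You haven't described either, so I wouldn't change the prediction on that basis.

I would expect untreated cells to have baseline c-Myb, high viability, and low annexin V binding and superoxide. Knockdown alone should clearly reduce c-Myb while leaving the other three near baseline or mildly worse. Neomycin alone should lower viability and raise annexin V binding and superoxide. Its effect on c-Myb isn't fixed by the hypothesis, since a protective protein can be either depleted or induced by injury. Knockdown plus neomycin should give low c-Myb, the lowest viability, and the highest annexin V binding and superoxide. The telling feature is that neomycin does more damage in knockdown cells than in untransfected cells, each measured against its own drug-free wells.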